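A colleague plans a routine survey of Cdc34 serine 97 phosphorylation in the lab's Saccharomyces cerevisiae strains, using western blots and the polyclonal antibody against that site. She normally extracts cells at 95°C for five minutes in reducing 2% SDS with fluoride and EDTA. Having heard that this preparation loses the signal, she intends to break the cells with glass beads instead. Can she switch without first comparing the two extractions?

Yes. With this site and antibody, her usual extraction leaves no detectable signal, despite the fluoride and EDTA, while glass-bead lysis gives a band without enrichment. Heating in SDS may be what does the harm, although the bead-free preparation could also leave the phosphorylated protein behind or give phosphatases time to work. She can choose her extraction without settling that question.

The revised plan should read as follows.

1. Pellet the cells at 4°C and freeze them immediately in liquid nitrogen.
2. Wash each pellet in water. Resuspend it in 300 µl of 50 mM Tris-HCl pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 50 mM NaF, with protease inhibitors.
3. Beat with 0.5 mm acid-washed glass beads until the protein concentration is about 5 µg/µl. Three rounds of one minute usually suffice.
4. Add Laemmli buffer to about 50 µg of protein. To be on the safe side, load it without heating.
5. Probe for phosphoserine 97 and for total Cdc34, so that a strain with less protein is not mistaken for one with less phosphorylation.

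The first gel should also carry the ordinary specificity controls. The band should be missing from an excess of unphosphorylated recombinant Cdc34 and from a viable mutant lacking the site, and it should move when the protein is truncated. These lanes establish the identity of the band in her hands and can run alongside the survey. Should she later need denaturing conditions, bead lysis in 8 M urea can also allow detection.

She has no reason to convert all her other assays. Many phosphoserines withstand brief boiling, and hot SDS quickly denatures phosphatases that a native lysate can leave active. It remains the better choice wherever it gives at least as much signal. For this survey, she should go straight to unheated bead lysis.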